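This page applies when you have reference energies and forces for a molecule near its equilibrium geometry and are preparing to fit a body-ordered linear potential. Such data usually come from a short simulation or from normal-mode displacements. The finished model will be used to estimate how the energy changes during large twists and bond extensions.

1. Calculate each element's free-atom energy in its ground spin state, matching the training settings so that the energies are comparable.
2. Make these the fixed one-body terms, subtracting them once per atom. The interactions must then reproduce the binding well.
3. Fit energies and forces without centering or an intercept. A mean-based zero erases that well and can make unsampled barriers slope downward, even in simple twists.
4. Judge by reference scans beyond the data, because ordinary test errors slightly favor centering and this rule has had limited testing.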